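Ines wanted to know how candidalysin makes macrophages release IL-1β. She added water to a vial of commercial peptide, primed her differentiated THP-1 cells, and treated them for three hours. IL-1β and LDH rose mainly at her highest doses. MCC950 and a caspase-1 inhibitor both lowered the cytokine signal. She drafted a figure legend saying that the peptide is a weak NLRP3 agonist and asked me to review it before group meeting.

Most people would next add a phagocytosis or cathepsin B inhibitor. Either can lower the response to both dissolved and particulate peptide, so neither would settle the matter.

The stock needs attention first. In water, candidalysin can be mostly a suspension of microparticles. That can make it look roughly tenfold less cytotoxic, while the engulfed particles activate NLRP3 themselves. Both "weak" and "NLRP3 agonist" are therefore in doubt.

Ines should open a new vial and dissolve the powder directly in neat DMSO, using 302 µL per mg of net peptide for 1 mM. Warming the old stock or adding a little DMSO is unlikely to rescue it. She should pilot 0.1–10 µM with matched 1% DMSO, concentrating on 1 µM and below, and choose a dose where IL-1β is still rising.

She should then examine both preparations at 200× and test each after an hour with 2 µM MCC950, including nigericin as a positive control. Inhibition confined to the particulate sample suggests an artefact. Published findings are mixed, so her legend should wait for this check.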